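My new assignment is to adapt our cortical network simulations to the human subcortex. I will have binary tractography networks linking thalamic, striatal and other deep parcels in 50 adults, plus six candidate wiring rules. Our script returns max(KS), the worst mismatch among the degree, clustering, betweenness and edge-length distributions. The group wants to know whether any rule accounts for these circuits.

Every value in these networks belongs to a named parcel or pair of parcels, and a KS distance throws the names away. In human cortex, models can score well with misplaced hubs and most long within-hemisphere edges missing. Whether subcortical models do the same is unsettled, so I will measure placement without assuming either outcome.

I need 100 networks per fitted rule, matched in nodes and edge count. The Spearman correlation of model and real degrees will tell me whether the right parcels become hubs. I also need the share of real edges recovered and the share of generated edges that are false, by length. The cortical cutoffs of 30 and 90 mm suit larger distances, so I will choose shorter ones before fitting.

For comparison, I will fit distance alone, and similarity from 20 random maps smoothed by five rounds of neighbor averaging. Pairs of our adults, at equal density, will give reference scores, Jaccard overlaps and degree correlations.

I will add these outputs to the script first, and label its existing score "distributional fit".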